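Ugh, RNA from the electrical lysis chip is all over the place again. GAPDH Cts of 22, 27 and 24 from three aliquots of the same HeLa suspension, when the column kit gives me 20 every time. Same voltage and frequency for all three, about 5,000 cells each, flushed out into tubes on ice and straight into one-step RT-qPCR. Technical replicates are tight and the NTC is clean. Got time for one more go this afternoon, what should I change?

Add RNase inhibitor to the cells before they enter the chip. My best bet is degradation, because electrical lysis releases active RNases, whereas the column kit's buffer destroys them immediately. Ice only slows them, and the warm RT step gives them another chance. Your tight replicates put the variation upstream of the qPCR.

Wash the cells twice to remove serum, resuspend in RNase-free running buffer and add inhibitor at about 1 U/µL, including in the flush and collection tubes. Add DTT if your inhibitor requires it. Keep the time from lysis to RT short and identical, with the master mix ready beforehand.

The next suspect is uneven delivery or recovery. HeLa cells settle within minutes, and a small lysate is easily left in the tubing. Resuspend just before each load, flush with a fixed volume of at least three times the dead volume, and check that the collected volumes match. Incomplete lysis comes third, so watch the electrodes and inspect a drop of output. If intact cells remain, lengthen the exposure. With planar electrodes in saline near 1 MHz, do that with a slow, steady flow, because stationary cells can be pushed to the weak field over the electrode centres and survive.

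This afternoon, run three aliquots with inhibitor and one without. Split each output immediately, putting half into the kit's lysis buffer for a column and using the other half directly. Include 5,000 cells that bypass the chip, and match the cell equivalents per reaction.

If only the protected runs come out tight and near the control, it was RNases. If the column halves are good but the direct halves remain poor, you have incomplete lysis, continuing degradation or RT inhibition. A tenfold dilution of the direct lysate should add about 3.3 cycles, and a clearly smaller shift means inhibition, so keep lysate to a tenth of the reaction or less. If both halves are poor, material is being lost or degraded before collection, so recheck loading and flushing.

If you just need usable RNA today, collect straight into the kit's lysis buffer, bearing in mind that it also lyses any cells the chip missed.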